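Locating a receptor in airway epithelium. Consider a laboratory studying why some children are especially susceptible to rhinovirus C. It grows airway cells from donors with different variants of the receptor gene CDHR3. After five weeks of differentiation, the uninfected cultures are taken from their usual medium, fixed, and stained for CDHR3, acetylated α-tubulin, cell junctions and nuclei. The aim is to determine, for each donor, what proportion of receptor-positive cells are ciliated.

An apical tuft of acetylated α-tubulin is a suitable criterion as long as the experiment leaves cilia intact. One exception is rhinovirus C infection, which can disperse the tubulin within 12 hours while the cell stays FOXJ1-positive. In that setting, FOXJ1 defines identity and cilia are recorded as a separate outcome. Laboratories do not all agree on this effect, so anyone working with infected cultures should confirm it against matched mocks.

In the present example, the cultures are mature and have received no virus. Studying the receptor introduces no viral damage, and conventional tuft scoring applies.

Collect stacks through the epithelium in randomly chosen fields, using identical settings for all donors. Define CDHR3 background with a suitable negative staining control. Use the junctions to assign receptor signal and tufts to individual cells, consulting side views where cilia lean over a neighbor. Divide the number of tufted, receptor-positive cells by the total number of receptor-positive cells. Calculate one value per donor, and treat donors as the replicates when comparing variants.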